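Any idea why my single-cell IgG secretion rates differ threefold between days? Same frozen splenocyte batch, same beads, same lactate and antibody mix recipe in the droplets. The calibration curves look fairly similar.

My best bet is the condition of the cells after thawing. Similar calibration curves argue against the detection reagents, but standards can't reveal changes in cell health and barely reflect droplet volume or temperature. I'd consider these in order:

1. Thaw recovery varies. Plasma cells tolerate freezing poorly, and overall splenocyte viability can hide their loss. Thaw quickly at 37 °C, dilute out the DMSO promptly, and use a fixed rest, such as one hour in complete medium at the same density.
2. Timing or chamber temperature differs. Cool cells secrete much more slowly, while a delayed first image lets strong secretors saturate the beads and appear slow. Prewarm the stage for 30 minutes, verify 37 °C at the chamber, and fix the time from final wash to imaging.
3. Droplet volume changes. Standards report concentration, so the calculated rate depends on volume. A 20% increase in diameter gives about 70% more volume in spherical droplets. Measure size every run, allowing for flattening in the chamber.
4. The analysis amplifies small differences. Near the curve's plateau, similar signals can mean very different concentrations, and shifting thresholds change which weak secretors count. Fit only the early rise and compare medians, ideally from at least 100 secretors.

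Start by reanalysing a high day and a low day with one calibration curve, one threshold and the measured droplet volumes. If the gap closes, the problem is in the conversion. If it remains, fewer secretors and lower lactate suggest cell health or temperature, while bright beads in the first frame suggest delay or IgG carryover. Signal in empty droplets confirms carryover and calls for another wash.

If you detect with Alexa Fluor 647, also check whether more occupied droplets lose total fluorescence on low days. Some mouse B cells destroy that dye's signal when lactate mix is present, which standards won't show. If so, measure IgG rates without the mix.

Then thaw two vials independently on one day and run each twice. Differences between vials implicate thawing or the vials themselves, while differences within a vial implicate handling or the run. If both agree, add a hybridoma control across days, and meanwhile keep your experimental comparisons within the same day.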